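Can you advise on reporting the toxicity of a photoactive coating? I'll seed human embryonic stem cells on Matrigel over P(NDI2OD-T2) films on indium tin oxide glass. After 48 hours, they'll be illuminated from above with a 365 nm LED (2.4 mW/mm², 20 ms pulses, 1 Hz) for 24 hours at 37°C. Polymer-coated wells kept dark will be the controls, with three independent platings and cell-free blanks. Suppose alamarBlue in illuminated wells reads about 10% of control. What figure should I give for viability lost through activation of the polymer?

AlamarBlue measures how much resazurin the cells in a well reduce, so it falls whenever cells die, detach or slow their metabolism, whatever the cause. Comparing lit and dark coated wells therefore measures everything the light does, both through the polymer and directly to the culture.

P(NDI2OD-T2) absorbs in the near ultraviolet and in the red. Gentle red pulses would be unlikely to do much to the cells alone, but 365 nm is UVA, and light from above crosses the medium and the cells before reaching the film. It excites riboflavin and other chromophores, generating peroxide and other reactive oxygen species, and it damages DNA. Human embryonic stem cells readily undergo apoptosis after such damage.

The dose is also large. Your 2.4 mW/mm² is 240 mW/cm², which at a 2% duty cycle averages 4.8 mW/cm². Over 24 hours that amounts to about 415 J/cm². As a rough guide, tens of J/cm² of UVA can kill cultured cells. Spreading the dose over a day allows some repair, but the light alone could still readily explain the whole loss. Cell-free blanks will not correct for this.

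You therefore cannot give a figure for viability lost through polymer activation. You can report that 365 nm illumination of coated cultures reduced the alamarBlue signal by about 90% relative to dark coated cultures, with the polymer's contribution undetermined.

To obtain that contribution, add Matrigel-coated ITO wells without polymer, both lit and dark, and compare the lit-to-dark ratios on the two surfaces. At this UVA dose both may be too near zero to distinguish, so lower the dose until the polymer-free cells survive well or, preferably, excite the red band at around 660 to 700 nm with the same four groups.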